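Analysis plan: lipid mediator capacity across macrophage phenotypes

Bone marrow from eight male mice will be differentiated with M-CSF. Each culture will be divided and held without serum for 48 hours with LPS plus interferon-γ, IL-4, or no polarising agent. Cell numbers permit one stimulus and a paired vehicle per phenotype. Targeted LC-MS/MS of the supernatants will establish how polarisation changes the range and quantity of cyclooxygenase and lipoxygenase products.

The primary endpoint will be mediator release after 3 hours at 37 °C with 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium, supplied as one lot and diluted in PBS containing 1 mM calcium chloride. Vehicle will be 1% uninoculated broth.

This stimulus is expected to generate substantially more COX and 5-, 12- and 15-LOX products than conventional A23187 treatment at 2.5 µM for 15 minutes. Ionophore can activate this cell type poorly, so inadequate triggering could be misread as a phenotype lacking a pathway.

Amounts will be quantified against deuterated standards, screened against a cell-free stimulus blank, normalised to protein and summed by class. Phenotypes will be compared on log-transformed amounts, with mouse as a blocking factor.

Because findings are not uniform across laboratories, the first preparation will serve as an acceptance check. Each class's stimulated amount will be divided by its vehicle amount. Ratios near one across classes, or poor viability, will prompt titration of dose and duration before work continues. No particular fold advantage is assumed, and whether longer ionophore exposure would close the gap remains unknown.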